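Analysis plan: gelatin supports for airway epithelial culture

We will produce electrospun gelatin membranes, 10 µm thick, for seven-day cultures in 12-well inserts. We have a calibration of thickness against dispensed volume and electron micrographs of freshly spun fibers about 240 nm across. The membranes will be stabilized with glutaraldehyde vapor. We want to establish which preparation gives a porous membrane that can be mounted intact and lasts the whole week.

The main design choice is to crosslink the gelatin on a much thicker mat of polyvinylpyrrolidone (PVP) fibers. Bare gelatin can swell and fuse in the humid vapor. A frame only helps handling, and weaker glutaraldehyde gives membranes that last a day or less. PVP appears to take up the moisture, collapsing into a soluble film while the gelatin keeps its shape.

1. We will spin about 175 µm of PVP from a 10% w/v solution (1.3 MDa) in ethanol, starting at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. We will spin the gelatin directly onto it, prepare gelatin-only controls, and keep both in a desiccator.
3. We will image both faces and measure about 100 gelatin fibers per sample.
4. We will crosslink intact stacks and controls over 25% glutaraldehyde for 90 minutes at room temperature, using a closed chamber in a fume hood. Chamber volume and mat area will stay constant.
5. We will repeat the imaging and report diameter change as 100 × (mean after − mean before) / mean before. Distinct, unthickened gelatin fibers will count as success, and a film on the PVP face is expected.
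6. We will clamp each brittle stack dry, without sharp bending, with gelatin on the seeding side. Mounting must precede contact with water or ethanol, since either dissolves the support.
7. We will remove the PVP by immersion, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium.
8. We will follow integrity for seven days and adopt the shortest exposure that lasts. Any stiffness measurement will use wet, PVP-free membranes.

Evidence for this approach is limited and its mechanism is inferred, so the controls will show how much the backing helps. If backed gelatin fuses, we will try a drier or thicker backing as an untested adjustment.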